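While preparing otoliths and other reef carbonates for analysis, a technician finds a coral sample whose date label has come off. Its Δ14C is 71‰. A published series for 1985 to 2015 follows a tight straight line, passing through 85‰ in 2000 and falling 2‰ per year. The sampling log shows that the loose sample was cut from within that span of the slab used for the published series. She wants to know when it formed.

Carbonate formed at date t has Δ14C = 85 − 2(t − 2000) − d, where d is how far the reference lies above the sample's own source. Reading directly from the line therefore gives a date d/2 years too late.

For fish otoliths, d would need measuring against known-age otolith material, since a high coral makes fish seem younger. This sample comes from the reference slab itself, so d is zero and the direct reading holds.

Thus t = 2000 + (85 − 71)/2 = 2007, with the ordinary uncertainty from measurement and scatter about the line.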